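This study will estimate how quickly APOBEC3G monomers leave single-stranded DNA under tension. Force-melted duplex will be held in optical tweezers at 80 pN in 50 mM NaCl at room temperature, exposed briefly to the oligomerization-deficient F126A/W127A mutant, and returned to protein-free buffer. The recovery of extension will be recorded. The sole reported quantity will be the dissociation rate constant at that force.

The retained complementary strand would matter if amplitudes were used to infer compaction, since it makes APOBEC3G-induced shortening about tenfold larger under these conditions. Our endpoint is the monomer dissociation rate, which is similar on melted duplex and true single strands at 80 pN. No strand removal is needed.

Each recovery will be fitted to x(t) = x_final − A exp(−kt), with time measured from the buffer change and A treated only as a fitting parameter. We will use melted duplex as planned and report the mean k, with its standard error across tethers.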